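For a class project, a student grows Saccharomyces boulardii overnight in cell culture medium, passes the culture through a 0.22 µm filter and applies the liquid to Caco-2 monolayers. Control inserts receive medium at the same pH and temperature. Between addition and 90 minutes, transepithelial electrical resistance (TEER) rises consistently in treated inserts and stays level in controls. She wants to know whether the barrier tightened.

**When does an early TEER rise mislead in yeast experiments?**

It misleads when live yeast sit on the monolayer. They elevate resistance nonspecifically for approximately six hours, possibly by accumulating there, so tracer flux is needed.

**Does that apply to her inserts?**

It does not, because the filter removed the yeast cells before dosing.

**How should she analyze and interpret her readings?**

She should divide each 90-minute value by that insert's value just after addition, then compare the groups. A reliably higher treated ratio supports tightening by the conditioned medium.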